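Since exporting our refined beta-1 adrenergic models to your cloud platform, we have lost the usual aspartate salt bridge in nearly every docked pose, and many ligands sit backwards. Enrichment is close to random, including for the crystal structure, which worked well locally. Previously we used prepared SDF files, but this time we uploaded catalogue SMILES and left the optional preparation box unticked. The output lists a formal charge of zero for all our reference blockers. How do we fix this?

Your ligands were almost certainly docked as neutral amines. Catalogue SMILES usually describe the neutral form, and with preparation off, nothing added the proton needed for the salt bridge to Asp3.32 (Asp138 in human beta-1). That also explains why the crystal structure failed.

1. Resubmit with preparation enabled at pH 7.4, including salt removal, protonation, tautomers and 3D generation. Preserve specified stereochemistry and enumerate undefined centres, since many blockers are sold as racemates.
2. Check the output before docking. Typical blockers such as propranolol, atenolol and metoprolol should have a formal charge of +1, with two hydrogens on the amine nitrogen.
3. Dock five to ten reference blockers into the crystal structure, alongside their old prepared SDF versions. Look for an amine nitrogen within about 3.5 Å of an aspartate oxygen, and a crystal ligand RMSD below 2 Å.
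4. Once those pass, repeat the enrichment benchmark and rerun the library, discarding the current rankings.

If only the old SDFs work, prepare the whole library locally and upload it as SDF with explicit hydrogens, leaving preparation off to preserve your states. If both sets fail despite correct charges, compare the exported receptor with your local copy, checking that the aspartate is still deprotonated and the docking box covers the same site.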